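## When Cre labeling misleads

To identify neurons in the mouse basal forebrain, it is common to cross a Cre driver to a fluorescent reporter and treat every labeled adult cell as the driver's cell type. That inference is unsafe without staining. A Vgat-IRES-Cre cross, meant to mark GABAergic neurons, can also label most cholinergic neurons, whereas Cre-dependent AAV injected into adults labels very few of them.

ChAT-Cre crosses are usually about as specific as adult virus, with roughly nine in ten labeled cells or more being cholinergic. However, results differ between labs and animals, so check your own mice.

## What to do

For cholinergic neurons, use either method, and exclude cross mice with obvious off-target expression. Stain 40 µm sections with goat anti-ChAT (AB144, 1:2,000, overnight). For Vgat-IRES-Cre, prefer virus, which largely avoids the cholinergic labeling.

For patching with virus, a workable starting recipe is to inject 30 nl of Cre-dependent AAV unilaterally into eight-week-old mice, using serotype 10 at about 1 × 10^12 genomes/ml. Confirm coordinates with a pilot injection. Label control cells virally too, using a fluorophore-only vector. Inject Cre-negative littermates to test for leak, remembering that this establishes Cre dependence and not cell identity. After four weeks, cut 250 µm coronal slices in ice-cold NMDG solution and patch fluorescent cells with 0.5% biocytin in the pipette.

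## Why the methods can disagree

Cre recombination is permanent and inherited by daughter cells. A cross therefore records Cre activity at any age, while virus reports it only after injection. Transient developmental activity is a likely explanation for unexpected labeling in a cross, though reporter leak or sporadic recombination is also possible. Staining catches mislabeled cells whichever cause is right.

## The check

Stain at your recording age and region, and accept ChAT-Cre labeling if roughly 90% or more of labeled cells are ChAT-positive, otherwise changing method and restaining. In a Vgat cross, substantial ChAT overlap means switching to virus, while little overlap means confirming identity by Vgat in situ hybridization.

## Where this applies

The Vgat mismatch occurs with a ZsGreen reporter in the horizontal diagonal band and ventral pallidum/substantia innominata. ChAT crosses with Ai14, Ai162, Ai32 or Ai35 show little ectopic labeling, apart from occasional mice. The ChAT-IRES-Cre × L10-GFP cross shows some, though that rests on one uncounted observation. Treat other combinations, ages and regions as unverified until stained.

By default, use adult virus for Vgat-IRES-Cre, and use either method with ChAT staining for cholinergic neurons.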